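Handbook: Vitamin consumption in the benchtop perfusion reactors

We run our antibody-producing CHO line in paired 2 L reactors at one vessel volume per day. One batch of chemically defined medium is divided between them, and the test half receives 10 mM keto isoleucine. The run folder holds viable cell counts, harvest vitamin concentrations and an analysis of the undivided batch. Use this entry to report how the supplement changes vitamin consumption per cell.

Harvest concentrations reflect both consumption and chemistry. Keto isoleucine can remove perhaps half or more of the riboflavin before cells meet it, although evidence is limited. Thiamine forms adducts but stays essentially level.

1. Assay riboflavin in both finished media, because the undivided batch misses this loss. Use a labeled internal standard to exclude ion suppression.
2. Hold cell-free portions under run conditions to reveal further decay.
3. Calculate steady-state uptake as perfusion rate × (own measured inlet − outlet − in-vessel chemical loss)/viable cell density, so that vanished vitamin is not credited to cells.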